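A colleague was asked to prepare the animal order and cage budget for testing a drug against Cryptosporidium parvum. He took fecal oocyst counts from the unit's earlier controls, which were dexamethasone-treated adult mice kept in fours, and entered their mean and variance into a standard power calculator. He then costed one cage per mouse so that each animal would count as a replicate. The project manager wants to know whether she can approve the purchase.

The order should be revised, because its numbers describe grouped mice and its budget pays for isolated ones. Living alone can substantially weaken this infection. Where nearly all grouped controls would shed, expect only somewhat more than half, with output lower by severalfold to tens of times. The project could pay for extra cages and still be unable to recognize an effective drug.

Rebuild the order in these steps.

1. Budget for four mice per cage in every arm for the whole experiment. This is the most important correction, because it makes the earlier controls relevant. Pairs cannot be assumed equivalent.

2. Allocate treatments randomly to whole cages. Buy one shipment or block by shipment, since gut microbiota vary between deliveries.

3. Allow staff time to mark every mouse and sample it repeatedly, either directly or during about ten minutes in a clean beaker. One animal cannot represent its cagemates.

4. Recalculate the independent-animal requirement using log(mean + 1) of each earlier control's counts over time, with nonshedders included. Specify the same outcome for the trial, analyzed by cage means or with a random cage effect.

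5. Multiply that requirement by 1 + 3ρ for several plausible within-cage correlations ρ, and round up to full cages. If the calculator asks for 12 mice per arm and ρ is 0.2, the result is 19.2, so order 20 mice and five cages per arm. Add cages if cage-level power remains inadequate.

6. Fund a pilot in the intended housing. The housing effect is known from only one laboratory, and its size is uncertain. Should isolation be unavoidable, cost the trial at 55–60% shedding and test power at 40% with much smaller counts.

7. Include quantitative PCR or flow cytometry checks on some microscopy samples, negatives among them. Require confirmation that controls shed as planned before efficacy is judged, along with a record of housing, deaths and separations.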